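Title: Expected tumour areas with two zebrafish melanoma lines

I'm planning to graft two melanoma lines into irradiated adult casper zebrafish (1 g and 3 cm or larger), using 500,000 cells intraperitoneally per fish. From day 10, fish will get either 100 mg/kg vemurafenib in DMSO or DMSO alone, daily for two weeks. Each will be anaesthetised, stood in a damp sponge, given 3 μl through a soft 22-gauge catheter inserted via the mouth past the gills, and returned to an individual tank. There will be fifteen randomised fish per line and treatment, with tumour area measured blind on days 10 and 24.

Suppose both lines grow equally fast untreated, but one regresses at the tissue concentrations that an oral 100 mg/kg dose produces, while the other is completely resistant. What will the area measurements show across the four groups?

Let's start with whether the dose fits the volume. A 1 g fish needs 0.1 mg, so 3 μl means about 33 mg/ml, which vemurafenib can reach in DMSO. We adjust the concentration for heavier fish. Some drug may precipitate in the gut, but that is part of ordinary oral exposure, which we have assumed is sufficient.

Next we ask whether the liquid stays down, since anything regurgitated or lost through the gills never reaches the tumour. Our catheter releases it beyond the gills, the fish is anaesthetised and upright, and 3 μl is only about 0.3% of its body volume. To erase the response, we would probably need to lose much of the dose on many of the fourteen days. Occasional partial losses are more plausible, and those would just add scatter. Individual tanks also keep expelled drug away from the controls.

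We might also worry about daily DMSO and anaesthesia in irradiated fish, or about returning immunity shrinking the grafts. We could lose a few animals, but the vehicle groups share these effects, so they should not produce regression confined to one treated line.

So we expect comparable areas across all four groups on day 10, given similar engraftment. By day 24, both vehicle groups and the treated resistant group should have grown by similar amounts. The sensitive line given vemurafenib should have shrunk below its own day 10 area and be clearly smaller than the other three, though not necessarily gone.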